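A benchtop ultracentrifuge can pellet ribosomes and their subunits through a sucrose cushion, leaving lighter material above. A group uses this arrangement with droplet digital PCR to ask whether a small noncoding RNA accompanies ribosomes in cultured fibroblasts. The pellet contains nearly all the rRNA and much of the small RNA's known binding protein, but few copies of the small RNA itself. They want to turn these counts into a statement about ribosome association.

The usual calculation takes R = pellet copies / total copies as the bound share, which assumes that nothing dissociates on the way down.

Let f be the share bound in cells, and s the chance that an unfixed complex survives handling. Then R = fs, so a small s mimics absent binding. If fixation first secures a proportion c of complexes, then, ignoring bystanders,

R = f[c + (1 − c)s].

For a labile complex, R is approximately fc. Mild fixation leaves c low, so the dose must rise until R stops rising or lysis becomes inefficient.

Accordingly, expose cells to 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature. Quench with glycine, wash, and sonicate cold in lysis buffer, a treatment fixed polysomes tolerate. After spinning, digest pellet and supernatant with proteinase K in sarkosyl buffer, for an hour each at 42°C and 55°C, then purify and count the RNA.

About 2% may be needed, but that value comes from a single RNA on gradients. Check your chosen dose on a gradient, accepting broad peaks provided eIF3 stays concentrated at 40S. Because c and bystander capture remain unknown, report R as cosedimentation rather than occupancy.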